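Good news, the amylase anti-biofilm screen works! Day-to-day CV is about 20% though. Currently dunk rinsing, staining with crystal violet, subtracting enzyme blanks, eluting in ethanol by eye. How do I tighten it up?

I'd fix the elution first, since any error in a volume judged by eye carries into the reading when you transfer an aliquot, and ethanol evaporates and can leave dye behind. Rinsing is the next suspect, followed by the inoculum. A 20% CV between days is already respectable for crystal violet, and 10 to 15% after normalisation is a reasonable target.

For a 96-well plate with 100 µL cultures, I'd do the following:

- Pipette 150 µL of 30% acetic acid into fully dried wells, shake for a timed 15 minutes, and transfer 100 µL to a fresh flat-bottomed plate. Read at 590 nm, diluting anything above about 2.
- Keep dunking, but use three dips at the same angle and speed, with fresh baths for each plate and the same blotting routine. If biofilm lifts off during staining, fix it first at 60 °C for an hour.
- Stain with 125 µL of 0.1% crystal violet for 15 minutes, using one filtered batch throughout.
- Start from overnight cultures of the same age, adjusted to a fixed OD600 such as 0.05, and keep the medium batch and incubation time constant.
- Fill the outer wells with sterile medium and incubate in a humid box to limit evaporation.
- Use single-use aliquots from one amylase lot, with consistent pH and calcium, since many amylases need calcium for stability.

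Keep your enzyme blanks, but report them separately and subtract sterile medium plus buffer from all cultures. Added protein can stain more without bacteria, so subtracting enzyme blanks can exaggerate inhibition, especially with thin biofilms. Your amylase may not do this, and if both blanks read alike, the choice hardly matters.

Express results as a percentage of at least six buffer-treated wells on the same plate. Including a reference amylase dose that gives about half the maximum effect will reveal drift.

Your existing data can show where to concentrate. Scatter among replicate wells points to rinsing or elution, whole plates shifting together suggest inoculum or timing, and steady controls with variable treated wells implicate the enzyme or its subtracted blank. If rinsing remains the limit, try peg lids, or accept the noise and confirm hits on three separate days.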